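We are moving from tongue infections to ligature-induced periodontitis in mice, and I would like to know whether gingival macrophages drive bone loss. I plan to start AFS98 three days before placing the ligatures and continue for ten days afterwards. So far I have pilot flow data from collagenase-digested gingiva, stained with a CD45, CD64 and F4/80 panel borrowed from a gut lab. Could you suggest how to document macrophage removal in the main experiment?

Begin by finding out which cells the antibody removes, because neither the gut's depletion pattern nor its markers can be assumed to apply. In acutely infected tongue, about four days of blockade removes Langerin⁺ dendritic cells while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay close to control numbers. Those dendritic cells are CD64-high, so your panel could record their disappearance as macrophage loss. Even the tongue evidence is limited, and longer treatment in gingiva needs its own measurements.

1. Set up antibody and isotype groups, each with and without ligatures. Inflammation can shift cell numbers by itself, and the unligated pair shows resident depletion. Sample both early and at the endpoint.
2. Make sure you recover cells from the epithelium. The tongue recipe uses minced tissue, trimmed of muscle, in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I for 45 minutes at 37°C. Pilot it on gingiva, checking viability and epitope survival. Strain and stain with no density gradient.
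3. Plot Langerin against CD11b within live CD45⁺CD11c⁺MHCII⁺ cells, and follow all four subsets. Also count candidate macrophages outside that gate, about which the tongue pattern says nothing.
4. Check lineage independently of CD64 and F4/80. Sort the subsets and measure the dendritic cell factor Zbtb46. EpCAM can replace Langerin for live sorting once you confirm that they mark the same gingival leukocytes.
5. Add Ly6C and CCR2, because arriving monocytes can fill the CD11b-high Langerin⁻ gate and conceal a loss of residents.
6. Use beads to obtain absolute numbers from a consistently dissected area, and compare each treated group with its matching isotype group. Confirm any Langerin⁺ loss in stained epithelial sheets.

If only Langerin⁺ cells decline, the antibody worked, but you cannot attribute altered bone loss to macrophage removal. If both populations decline, either could contribute. Give confidence intervals, since a nonsignificant change can hide partial depletion. Osteoclasts also depend on CSF1R, so assess them before crediting any gingival population.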